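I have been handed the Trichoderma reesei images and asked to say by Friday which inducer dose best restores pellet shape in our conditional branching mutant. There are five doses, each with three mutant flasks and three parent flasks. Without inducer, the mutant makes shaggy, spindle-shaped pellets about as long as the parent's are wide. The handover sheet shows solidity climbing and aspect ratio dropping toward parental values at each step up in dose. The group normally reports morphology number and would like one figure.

I first need to know whether one score can represent these changes fairly. Morphology number (MN) goes roughly as (solidity/aspect ratio)^1.5. It gets into trouble when a smooth, stunted mutant regains normal hyphae in patches, because solidity then sinks along with aspect ratio and the quotient hardly moves.

This mutant starts out shaggy, and its solidity climbs as its aspect ratio drops. Both changes push MN up toward the parent, so there is no cancellation. I can use the group's usual analysis.

1. I will look through the outlined images to confirm the area cutoffs between debris, loose mycelium and pellets. Any mats counted as pellets will come out.
2. I will calculate MN = 2√A × S / (√π × D × AR) for each pellet. A is its area, D its maximum diameter, AR its aspect ratio, and S its area divided by its convex hull area.
3. I will average within flasks. Pellets from one flask share a culture history, so I have three replicates per strain and dose, however many pellets were photographed.
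4. At each dose, I will take the difference between mutant and parent and estimate its interval from those flask means. Matching doses allows for any effect of the inducer itself.
5. I will rank from the smallest absolute difference to the largest, comparing neighbouring doses and calling a tie where I cannot separate them.
6. I will draw MN against dose for both strains, with a point for each flask. MN says nothing about size or dispersed growth, so the caption will give diameters and the percentage of fungal area in pellets.

On Friday I will recommend the dose whose MN lies nearest the parent's, and say whether a shape defect remains even there.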